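A serologist would naturally assume that serum leaves an unrelated control virus alone. Yet ferret serum can, for unknown reasons, inhibit controls coated with the protein VSV-G. Dividing the test virus's infectivity by that diminished control makes the antibodies look weaker than they are.

Whenever a treatment lowers both a signal and its standard, division erases the shared part of the effect. Consider a case from insect cell biology.

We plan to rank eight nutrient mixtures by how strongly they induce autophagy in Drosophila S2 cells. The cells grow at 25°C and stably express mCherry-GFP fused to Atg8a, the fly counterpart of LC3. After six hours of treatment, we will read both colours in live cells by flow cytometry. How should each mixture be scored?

The obvious standard, mCherry, travels with the signal into the lysosome. Acid quenches GFP, but mCherry is then degraded, so it can decline as the control virus does, although by a different mechanism. An effective mixture could then appear inert.

In mammalian cells carrying mCherry-GFP-LC3, red can fall almost as far as green within six hours, cancelling real flux from the ratio. Laboratories differ on this, and in fly cells it is only a suspicion. Settle it with a starvation time course, plotting each colour by itself.

Prepare a line expressing mCherry-GFP without Atg8a, and give it every mixture. For each line and colour, divide treated intensity by that of fed cells on the same plate. Divide the reporter's value by the control line's to obtain R. Report 1 − R(GFP) as autolysosome formation and 1 − R(mCherry) as degradation. Rank the mixtures by the first score, and use the second to judge whether flux is complete.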